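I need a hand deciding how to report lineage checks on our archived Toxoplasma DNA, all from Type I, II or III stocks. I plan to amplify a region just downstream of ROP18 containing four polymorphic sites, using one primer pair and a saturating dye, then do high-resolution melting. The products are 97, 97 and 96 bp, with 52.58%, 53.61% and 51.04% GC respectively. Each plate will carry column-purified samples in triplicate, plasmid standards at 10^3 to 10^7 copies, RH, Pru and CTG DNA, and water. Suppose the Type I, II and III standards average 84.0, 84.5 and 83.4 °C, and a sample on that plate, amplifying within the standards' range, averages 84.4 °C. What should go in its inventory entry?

The closest standards, Types I and II, are only 0.5 °C apart, so the question is whether ordinary melting variation could move a sample from one to the other. Yours is 0.1 °C from Type II, 0.4 °C from Type I and 1.0 °C from Type III. Within-plate scatter on a high-resolution instrument is typically around 0.1 °C, and less for a triplicate mean, so a Type I sample would need an unusually large shift to land there. Day-to-day drift is shared with the standards on the same plate. Column purification limits salt differences, the sample amplifies within the standards' range, and RH, Pru and CTG provide the genomic DNA comparison. The standards also melt in the order their GC contents predict.

The call is Type II. Enter: “Type II by high-resolution melting downstream of ROP18; mean Tm 84.4 °C (n = 3); same-plate standards I 84.0, II 84.5 and III 83.4 °C,” with the run date and plate ID.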